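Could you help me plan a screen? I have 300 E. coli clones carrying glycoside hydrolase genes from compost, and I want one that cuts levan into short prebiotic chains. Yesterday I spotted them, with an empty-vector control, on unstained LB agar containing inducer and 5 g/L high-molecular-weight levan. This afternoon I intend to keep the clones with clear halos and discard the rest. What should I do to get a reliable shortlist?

Keep clones with cloudy halos too. Partial digestion can make levan agar more turbid, so picking only clear zones could discard very active clones. Record both appearances, then cut plugs from each zone, its border, distant agar and the control. Melt them at 100°C and run 0.5 µL on silica thin-layer plates beside levan, fructose and short fructan standards. Shortlist clones giving an oligosaccharide ladder absent from distant and control plugs. Evidence for clouding is limited to one enzyme and one levan, so check a pilot plate before discarding anything.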